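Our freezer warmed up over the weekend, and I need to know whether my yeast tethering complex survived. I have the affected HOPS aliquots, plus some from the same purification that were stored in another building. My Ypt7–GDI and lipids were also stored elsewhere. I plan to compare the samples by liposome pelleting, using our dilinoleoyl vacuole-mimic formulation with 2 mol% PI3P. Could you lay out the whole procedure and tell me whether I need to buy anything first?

Your existing lipids are suitable. PI3P supply is a concern when the tether is yeast CORVET, which needs roughly 10 mol% within the full dilinoleoyl mixture and can seem inactive on a standard formulation. You are testing HOPS with Ypt7, and that pair tethers across varied compositions. There is no reason to buy extra PI3P.

1. Prepare your normal mixture. A suitable version contains, in mol%, 45.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 2 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE.
2. Dry it, rehydrate it in assay buffer and extrude it through a 100 nm filter. Make enough for the entire comparison.
3. Supply Ypt7–GDI at one Rab for every 1,000 lipids, together with 1 mM GTP and 20 mM EDTA. Allow 30 minutes at 30 °C, then finish loading with 25 mM magnesium chloride. Treat a separate portion identically but omit the Rab.
4. Set up triplicate reactions at 0.17 mM lipid with 100 nM warmed HOPS, 100 nM safely stored HOPS, or buffer alone. Also test both proteins on the Rab-free portion. Match the volume of storage buffer in every tube.
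5. Leave the reactions at 27 °C for 10 minutes, mix gently and sample each for starting fluorescence.
6. Centrifuge for 5 minutes at 2,500 × g, then measure an equal volume of supernatant without disturbing the pellet.
7. Divide the supernatant reading by the starting reading and subtract the result from one to obtain the tethered fraction.

If both samples tether similarly and well above the controls, repeat with a few dilutions, since a saturated signal could conceal partial damage. If only the warmed sample is weak, replace it. If both are weak, check the GTP and Rab loading before judging the aliquots.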